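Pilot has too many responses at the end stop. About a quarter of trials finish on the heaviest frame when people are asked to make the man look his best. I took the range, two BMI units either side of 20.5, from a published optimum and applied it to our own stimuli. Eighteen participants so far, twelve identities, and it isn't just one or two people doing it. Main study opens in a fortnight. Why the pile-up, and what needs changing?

Your range is most likely centred too low. It stops at 22.5, and preferences for men often lie around 21 to 22, leaving little room above. Check whether 20.5 came from women's faces. Even a male optimum depends on that study's stimuli and calibration, so it may not transfer. Compare formats in particular: young men's faces shown in 3D, in front and half-profile views together, can be set roughly 1.4 units heavier than frontal photographs. If you made that switch, expect an optimum near 22, almost at your end stop. That offset is only a starting estimate, so check it in your next pilot.

Your transform could also be too weak, so that two nominal units look like less. Check its scaling against the actual BMI gap between your prototypes, and that each face is labelled from its own starting BMI. A response habit is less likely, but possible if heavier is always in the same direction.

Plot responses by identity and starting frame. A climb towards the top for most faces suggests the range, a broad, flat spread suggests a weak transform, and a pile-up in a few identities suggests their baselines. Responses that follow the starting frame indicate anchoring.

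I'd regenerate at about 18 to 28, keep the step size, inspect the extremes for artefacts, and randomise start and direction. Run eight to ten new people this week, aiming for under about 5% at either end. Don't centre on the pilot mean, because the ceiling has pulled it down. If the pile-up survives, check whether the heavier prototype also has better skin, and try a shape-only transform.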